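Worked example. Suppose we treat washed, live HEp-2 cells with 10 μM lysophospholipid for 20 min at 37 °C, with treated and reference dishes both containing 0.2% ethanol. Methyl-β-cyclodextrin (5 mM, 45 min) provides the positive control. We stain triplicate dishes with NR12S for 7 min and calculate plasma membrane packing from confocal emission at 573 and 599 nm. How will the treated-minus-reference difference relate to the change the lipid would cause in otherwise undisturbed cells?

I start with the lipid in the medium. Washing has removed the serum albumin that would capture it, so it can enter the outer leaflet. Some will flip inward or be metabolised, but that is part of the cell's response to a 20 min exposure. Some could leave during staining if the solution lacks lipid, though seven minutes without an acceptor such as albumin is unlikely to erase the effect of a long-chain species. NR12S then labels that same leaflet and largely stays there over this interval, so internal membranes contribute little to the emission ratio.

Next I follow the ethanol, which could loosen packing itself. At 0.2% it is about 34 mM, and most stays in the water, whereas substantial fluidisation generally takes hundreds of millimolar. Both dishes contain it, so its small shift subtracts out. To mislead me, it would have to change the response to the lipid appreciably, which is unlikely at this dose.

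I therefore expect the treated-minus-reference difference to approximate, in direction and size, the change in outer-leaflet packing signal that the lipid would cause in undisturbed cells. Loosening will appear as less 573 nm relative to 599 nm emission, the same direction as with cyclodextrin.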